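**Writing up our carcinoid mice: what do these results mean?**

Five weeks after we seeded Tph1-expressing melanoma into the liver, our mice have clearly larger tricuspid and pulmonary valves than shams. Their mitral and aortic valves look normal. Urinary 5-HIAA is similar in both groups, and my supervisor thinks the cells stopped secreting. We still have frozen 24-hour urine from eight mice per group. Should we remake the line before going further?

**Best answer:** Judging secretion by 5-HIAA is standard in patients, but it can miss serotonin excess in mice, even with obvious valve disease. Your right-sided pattern suggests the cells work, so keep them for now.

Measure unconjugated serotonin in that stored urine by HPLC with electrochemical detection, and assay creatinine too. Work out ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] per mouse. Look for values above your shams that increase with right valve volume. The evidence is slim and not every lab sees this, so plot both markers side by side before deciding.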